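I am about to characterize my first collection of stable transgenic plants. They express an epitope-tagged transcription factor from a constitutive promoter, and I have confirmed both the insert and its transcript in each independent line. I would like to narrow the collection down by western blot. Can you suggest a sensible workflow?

Screen the organ and stage in which the plant's own copy of the gene is most strongly expressed. Identify them from existing data or by qPCR on wild-type organs. Leaves are convenient, but they may degrade a factor that accumulates well in its usual location, making good lines look negative.

Support for this is narrow, so try that organ against leaves in a few lines first. Include equivalent untransformed samples, plus transfected protoplasts as a positive control. That control verifies detection only, as a heavy plasmid dose may mask instability. If leaves prove dependable, you can use them.

Where RNA is present but the lane is empty, isolate leaf protoplasts from the stable plant and incubate them with 50 µM MG132 or DMSO alone. Blot extracts taken at zero, two and four hours. Signal confined to the MG132 samples suggests proteasomal degradation. The cells must be alive, because inhibitors in lysis buffer cannot undo earlier losses.

Then survey the collection using the successful tissue at a uniform stage. Establish function separately, through mutant rescue or comparison with an untagged version.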